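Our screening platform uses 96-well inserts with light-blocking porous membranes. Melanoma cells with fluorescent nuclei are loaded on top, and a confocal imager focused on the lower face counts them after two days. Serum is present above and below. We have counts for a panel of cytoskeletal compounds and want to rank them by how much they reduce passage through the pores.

An image of the membrane records only those cells that crossed and are still attached. Let C cells cross and a fraction f subsequently fall out of the focal plane. Ignoring division and death, the imager sees U = C(1 − f), while the receiver well holds D = Cf.

Thus U alone cannot distinguish reduced passage from increased shedding. Two days with serum favor shedding, and cytoskeletal compounds can change f, so dividing by the vehicle count does not cancel it. Adding the equations does, giving C = U + D.

To obtain D, lift the inserts gently, pellet the receiver medium and count viable cells, then add the cells imaged across the entire floor. Wherever you sample fields, multiply their mean count by that surface's area over the field area, using your plate's dimensions.

Rank compounds by U + D, and report both terms alongside f = D/(U + D). Because growth and death also change the sum, check viability and retest hits with mitomycin C titrated to arrest division without killing.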